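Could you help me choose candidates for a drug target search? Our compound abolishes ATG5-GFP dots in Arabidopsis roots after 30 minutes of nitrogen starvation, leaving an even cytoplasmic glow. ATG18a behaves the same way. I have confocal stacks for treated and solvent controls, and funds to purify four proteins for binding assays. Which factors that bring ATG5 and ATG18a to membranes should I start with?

Protein scattered over tiny, stalled membranes can look exactly like soluble protein, so your shortlist may target too early a step. Before purifying anything, repeat the imaging treatment, pellet membranes without detergent, and blot lysate, supernatant and pellet for ATG12–ATG5 and ATG18a. Divide each protein's pellet signal by the membrane marker PIP2;7, then by the solvent control's ratio. Measure lipidated ATG8 separately on a urea gel. If the early proteins leave the pellet with totals unchanged, pursue recruitment or retention factors. If they stay or accumulate while lipidation falls, prioritize steps after membrane binding, up to and including lipidation.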